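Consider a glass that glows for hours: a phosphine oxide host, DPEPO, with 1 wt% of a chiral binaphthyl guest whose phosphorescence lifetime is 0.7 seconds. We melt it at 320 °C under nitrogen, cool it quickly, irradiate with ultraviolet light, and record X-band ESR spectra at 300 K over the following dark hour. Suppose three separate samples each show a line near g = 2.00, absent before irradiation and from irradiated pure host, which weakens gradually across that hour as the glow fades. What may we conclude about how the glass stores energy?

ESR responds to unpaired electrons, so the first question is which ones could survive for an hour. The guest's triplet cannot: with a 0.7-second lifetime, its initial population is effectively gone within ten seconds. An aromatic triplet in a glass would also give widely split features, often with a half-field signal, rather than a single line near g = 2.00. If triplets were the only store, you would see neither this persistent line nor the long glow.

Ultraviolet light can also create paramagnetic defects in quartz or radicals in the host. These would need to supply most of the line to mislead you, yet the irradiated pure host shows nothing. Assuming comparable tubes and treatment, that dismisses both as independent sources.

The more serious alternative is that the guest produces or sensitises radicals that have nothing to do with emission. The host blank cannot exclude those, and the g value alone will not distinguish neutral fragments from radical ions. However, such bystanders would have to dominate the spectrum and happen to decay over the same period as the glow, while a second reservoir that you do not detect supplied the light. That is possible, but a single population of trapped charges explains both observations more simply, and a rigid, electron-accepting phosphine oxide host suits that mechanism.

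You can conclude that irradiation creates long-lived, guest-dependent radicals, and that this is good evidence for energy storage by charge separation. Most likely, guest radical cations and electrons trapped in the host slowly recombine to regenerate the emitting guest state, so recombination sets the duration of the glow. The line alone does not identify the carriers or traps, or show that every spin yields light. To tighten the link, compare the glow with the rate of loss of the doubly integrated ESR signal, since spin number measures what remains stored and brightness measures how fast it is released.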